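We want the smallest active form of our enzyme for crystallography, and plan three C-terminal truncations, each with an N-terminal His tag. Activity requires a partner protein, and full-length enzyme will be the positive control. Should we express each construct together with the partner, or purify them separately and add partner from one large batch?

The second route judges a fragment that has spent its early life away from its usual neighbour. Neighbours often hold proteins in working shape, so isolated pieces can understate what an assembly does. Some antibodies that neutralise HIV are poorly captured by a lone envelope subunit, possibly because they prefer the assembled envelope, and their target gets overlooked.

You could similarly overlook your best crystallography construct. A truncated enzyme can bind its partner after mixing and stay inactive, yet work when the two are co-expressed. The evidence is thin, but the partner probably protects it from aggregation as it is made. Full-length enzyme can recover on mixing, so your control wouldn't warn you.

Take the first route for every construct, including full length. Capture through the His tag, gel filter to remove aggregates, and assay at equal enzyme concentration, adding free partner until the rate plateaus. Reject a truncation as inactive only when its soluble, co-expressed complex fails.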